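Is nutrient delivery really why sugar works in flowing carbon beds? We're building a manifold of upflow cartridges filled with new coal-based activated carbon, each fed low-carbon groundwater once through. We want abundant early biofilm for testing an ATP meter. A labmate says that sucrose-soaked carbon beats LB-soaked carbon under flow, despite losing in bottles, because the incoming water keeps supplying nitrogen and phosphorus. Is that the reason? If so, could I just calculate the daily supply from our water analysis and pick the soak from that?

That explanation is possible, but it hasn't been demonstrated. Incoming oxygen and bacteria could also contribute, so your calculation may not predict the winner.

The reversal itself is real. In closed bottles of low-carbon groundwater, mineral shortage limits growth on sucrose and LB comes out well ahead. In once-through beds, sucrose gives around five times as many attached cells as LB, peaking near day eight. That applies to the top layer of a coal-based carbon, in water with about 5 mg nitrogen and 40 µg phosphorus per litre. Your manifold lets you make the choice directly.

1. Wash and dry the carbon. Shake it in sterile sucrose at 5.9 g/L, using 4 mL per gram, for 24 hours at room temperature and 150 rpm. Prepare an LB portion alongside it and leave some carbon unloaded.
2. Calculate uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass. For sucrose, expect about 10 mg carbon per gram.
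3. Shake the carbon in sterile purified water for 24 hours.
4. Pack replicate cartridges for four treatments: unloaded, LB, sucrose, and sucrose with trace nitrogen and phosphorus in the feed. Run them once through at your intended flow.
5. On days four and eight, sonicate 1 g of wet top-layer carbon in 10 mL of water for 30 seconds. Stain with SYBR Green I, count by flow cytometry, and report cells per dry gram. Count effluent cells too, as sucrose beds shed extra cells for about two weeks.

If sucrose wins unaided, use it. If it wins only with nutrients, supplement the feed, and if it loses both ways, use LB. Schedule the meter tests near day eight, since the gain is gone by two months. If you can't spare cartridges for the comparison, and your water is similar and shedding is acceptable, go with sucrose.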